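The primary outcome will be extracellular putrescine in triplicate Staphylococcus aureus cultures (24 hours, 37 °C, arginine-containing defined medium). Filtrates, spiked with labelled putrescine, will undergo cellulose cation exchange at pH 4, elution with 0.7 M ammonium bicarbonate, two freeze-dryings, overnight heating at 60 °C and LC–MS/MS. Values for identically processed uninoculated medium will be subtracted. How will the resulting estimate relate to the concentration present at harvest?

Putrescine will be quantified from its ratio to the labelled standard. Because the standard is added to the filtrate before purification, incomplete binding, incomplete elution, losses on drying and ion suppression affect both forms almost equally and cancel in the ratio. Filtration removes the cells, ending their uptake and release, and subtraction of uninoculated medium removes any contribution from ingredients and reagents.

The standard would not correct for putrescine newly formed during processing. The conceivable source is ornithine, which S. aureus can produce from arginine and which gives putrescine on decarboxylation. Since that ornithine would be absent from the uninoculated medium, subtraction would not remove its contribution either, so the question rests on the reaction rate.

Unactivated amino acids are extremely resistant to decarboxylation. Without an enzyme, useful rates generally require temperatures well above 100 °C, usually with a carbonyl catalyst. Even if 1 mM ornithine were carried through in full, producing 10 nM putrescine would require conversion of one molecule in 100,000, which is, at a rough estimate, orders of magnitude beyond the uncatalysed reaction in one night at 60 °C. Cation exchange also removes most sugars and keto acids that might assist it before any heat is applied, and freeze-drying is colder still. The heating serves to drive off residual ammonium bicarbonate and is too mild to be a meaningful source of putrescine.

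The blank-subtracted value will therefore be read as a sound estimate of the extracellular putrescine concentration at harvest, above any background in the medium and within ordinary analytical error. Where the blank is negligible, it estimates the harvest concentration itself. It will be reported as the mean and standard deviation of the three cultures, with no further correction for recovery or heating.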